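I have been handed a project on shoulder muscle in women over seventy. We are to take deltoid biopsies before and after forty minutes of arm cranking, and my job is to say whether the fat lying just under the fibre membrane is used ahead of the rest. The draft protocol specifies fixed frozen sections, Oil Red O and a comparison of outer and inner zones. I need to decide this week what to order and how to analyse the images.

What stands out is that an outer-versus-inner question has been paired with Oil Red O. In the vastus lateralis of lean, sedentary young men, that dye gives a more peripheral picture than BODIPY 493/503, and it may show loss only at the edge where BODIPY shows it centrally too. It could hand me the very answer we are looking for. The explanation is still open, but BODIPY finds roughly double the droplets and its content readings repeat better. I have a different muscle and population, so I will run both dyes on adjacent sections to check whether the discrepancy carries over.

Each woman's two biopsies will share a slide, cut at 5 µm. I will give them 1 hour in 3.7% formaldehyde and 5 minutes in 0.5% Triton X-100, label fibre type and laminin, then stain with BODIPY for 20 minutes in the dark.

I should book the microscope for within a day of staining, because repeatedly imaged sections can lose about a quarter of their countable droplets in three days. I will excite at 488 nm and collect at 570–650 nm, where the signal is mostly triglyceride.

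Thirteen fibres per type per biopsy is my starting minimum. With thresholds held constant, I will take 100 × stained area / region area for the outer 5 µm and for the remainder, along with droplet density and size. Since our interest is right under the membrane, I will also try a 2 µm band and see whether the result moves.

The deciding test is the region-by-time interaction, because one significant zone and one non-significant zone need not differ. I will set the effect against the coefficient of variation, 100 × SD / mean, from the same fibres in serial sections.

I am ordering BODIPY as the primary stain, and Oil Red O alone will support no claim that the outer store goes first.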